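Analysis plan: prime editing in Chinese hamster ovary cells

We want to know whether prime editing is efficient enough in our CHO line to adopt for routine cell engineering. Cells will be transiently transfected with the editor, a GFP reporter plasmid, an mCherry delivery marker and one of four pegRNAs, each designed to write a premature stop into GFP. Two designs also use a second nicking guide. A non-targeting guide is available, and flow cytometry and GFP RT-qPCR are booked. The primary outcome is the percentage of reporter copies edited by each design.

The primary outcome will come from sequencing. A Cas9 nickase directed to a reporter can modestly reduce its protein without writing an edit, so GFP loss against a non-targeting guide tends to overstate efficiency. That guide never brings the editor to GFP, and mCherry normalization can only be relied on to correct delivery. Flat RT-qPCR will not count as reassurance, because the background can occur with unchanged mRNA.

1. Each replicate will contain three matched groups: editor with the non-targeting guide, editor with the pegRNA, and Cas9 H840A nickase lacking reverse transcriptase with that same pegRNA. All four designs will have their own nickase group, including the second nicking guide where used.

2. At about 48 hours, we will split each sample for DNA extraction and cytometry. Any later genomic targets will be harvested at about 72 hours.

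3. We will deep-sequence the target amplicon. Efficiency will be reads carrying exactly the intended edit divided by all aligned reads. Indels will be tabulated separately.

4. GFP normalized to mCherry will give N for the non-targeting group, K for the nickase group and P for the prime-edited group. We will calculate total loss as 1 − P/N, background as 1 − K/N, and editing-associated loss as approximately 1 − P/K.

5. We will compare editing-associated loss with sequencing across replicates and use the sequenced value wherever they disagree. The protein estimate is unvalidated. It assumes that the effects multiply, that both enzymes cause equal background, and that edited copies are dark.

6. If a design lacks sequencing or its nickase group, the cytometry will be reported only as protein reduction. Unsequenced editing will be described as unmeasured and probably lower.

The mechanism of this background is unknown, and the limited evidence comes from human cells. We will therefore borrow no correction factor, and our nickase groups will establish its size in CHO cells.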